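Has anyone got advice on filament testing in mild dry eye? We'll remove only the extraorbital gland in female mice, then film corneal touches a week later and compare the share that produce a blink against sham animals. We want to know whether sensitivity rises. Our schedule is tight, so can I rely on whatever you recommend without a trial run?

Your "share that produce a blink" mixes blinks during pressure with blinks after release. Male Wistar rats missing both glands show fewer pressure blinks than sham at one week, but frequent release blinks, so the mixture suggests hypersensitivity. Score them separately.

That bookkeeping needs no trial run. Your hold and release window must stay consistent, and pilot videos may help set them. The reversal itself isn't established in mice or milder dryness, so compare your groups with and without release blinks. If results agree, state your rule. Otherwise, report both, without inferring hypersensitivity from the mixture alone.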